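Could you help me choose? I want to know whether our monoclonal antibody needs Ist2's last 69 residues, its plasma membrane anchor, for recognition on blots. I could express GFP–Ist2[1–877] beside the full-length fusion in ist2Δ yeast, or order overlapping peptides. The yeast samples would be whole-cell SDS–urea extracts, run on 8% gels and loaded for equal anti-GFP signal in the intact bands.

Use the truncation. Deletions do mislead when the missing piece supports a second function and the readout depends on that function. This one can leave Ist2 mislocalized and apparently aggregated, perhaps because its disordered tail needs anchoring at each end. Labs disagree, and anyone using it to move its partner Osh6 should check by microscopy and consider a different design.

Your readout, however, uses denatured protein, matched for the amount that reaches the blot. Where it sat in the cell cannot change the answer.

Run the two extracts as planned, and probe with both antibodies. If the truncated band shows GFP but no monoclonal signal, recognition needs residues 878–946. If both bands react equally, those residues are dispensable.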